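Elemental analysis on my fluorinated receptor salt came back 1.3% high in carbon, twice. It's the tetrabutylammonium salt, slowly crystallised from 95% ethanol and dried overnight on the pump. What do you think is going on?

My best bet is excess tetrabutylammonium. The cation is about 79% carbon, so a little of the starting salt, or some receptor deprotonated by a basic anion, can pull the result up. Two matching results argue against a weighing slip, though they could share an analytical bias.

Run a proton NMR on the analysed batch in DMSO-d6 with a 30 second relaxation delay, and integrate the cation's methyl triplet near 0.93 ppm against a clean receptor signal. The excess should be obvious: raising 55% carbon to 56.3% takes about 8% by weight of tetrabutylammonium acetate. If the ratio is high, rinse the crystals with a little ice-cold ethanol or recrystallise without added salt. If it stays high, suspect a different stoichiometry, and look for missing NH intensity or get a crystal structure.

If the ratio is right, fluorine interference is next, since fluorinated compounds can burn awkwardly and their combustion products can bias the readings. Tell the analyst the fluorine content, and ask for a repeat with a fluorine-binding additive such as magnesium oxide, alongside a fluorinated standard.

Retained ethanol comes third. It is 52% carbon, so it only explains your result if the calculated value is well below that. Look for its triplet at 1.06 ppm, and check for hydrocarbon grease too. Lattice solvent can survive a night on the pump, so grind the solid and dry it under vacuum at 50 to 60 °C for a day or two, provided it melts well above that. Water would lower the carbon.

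More rarely, an aryl CF₃ para to an NH can hydrolyse to COOH over weeks in wet ethanol, possibly helped by a basic anion such as carboxylate. That raises the carbon percentage. If your salt fits, check crystals and liquor by negative electrospray for an ion 24 Da lighter, and by fluorine NMR for lost intensity near −60 ppm. If it has converted, regrow quickly from fresh material in dry solvent.

Before resubmitting, fit the carbon, hydrogen and nitrogen figures together for each possibility, as excess cation should raise hydrogen too. Send about 10 mg and keep some of the same portion for NMR. If it still misses, report the values as found, supported by quantitative NMR against a weighed standard and high-resolution mass spectrometry.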